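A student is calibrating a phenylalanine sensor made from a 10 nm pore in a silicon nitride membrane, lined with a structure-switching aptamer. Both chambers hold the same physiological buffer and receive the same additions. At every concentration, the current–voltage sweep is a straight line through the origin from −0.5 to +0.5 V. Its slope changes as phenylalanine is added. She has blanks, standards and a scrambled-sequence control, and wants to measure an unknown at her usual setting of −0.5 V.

**1. What would most people try first, and what could make it unsuitable?**

Most would keep the usual voltage and calibrate the fractional change in current. That assumes binding changes conductance by the same proportion at either polarity.

The assumption can fail in an aptamer-lined conical pore that rectifies, meaning that it passes more current in one direction. There, switching alters the layer's charge density, which changes rectification, and is also thought to alter ion mobility within the layer. These effects nearly cancel on the high-current branch and add on the low-current branch, so such a pore should be read on the low one.

**2. Does that concern apply to her pore?**

It does not, because her sweeps are straight lines through the origin. The currents at +0.5 and −0.5 V have equal magnitudes, so r = log10(|I(+V)|/|I(−V)|) is zero at every concentration. There is no high or low branch to choose between. With I = GV, the fractional current change equals (G − G0)/G0, where G0 is the blank conductance, and the voltage drops out. Reversing the polarity would give her the same information, so −0.5 V is a sound choice.

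**3. How should she obtain the unknown concentration?**

She should average the blank readings at −0.5 V to obtain I0 and use their scatter to estimate the noise. For each standard, she calculates S = (I − I0)/I0 and plots it against concentration. She then fits an empirical curve over the range where S changes steadily and clearly exceeds that noise.

Next, she confirms that the scrambled control has no concentration trend and that repeated blanks agree. She measures the unknown with the same pore, buffer and voltage, calculates S and interpolates. If it lies on a plateau, she dilutes it in buffer, measures again and multiplies by the dilution factor. She reports the concentration with an uncertainty based on replicate readings and the calibration fit.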